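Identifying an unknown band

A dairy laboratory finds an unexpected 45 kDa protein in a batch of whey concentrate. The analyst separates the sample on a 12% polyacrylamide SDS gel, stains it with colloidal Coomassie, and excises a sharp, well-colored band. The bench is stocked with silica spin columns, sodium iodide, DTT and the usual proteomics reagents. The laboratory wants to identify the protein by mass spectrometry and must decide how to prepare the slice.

How a protein can leave a gel slice depends on what holds the gel together. Agarose is held by noncovalent interactions and dissolves in warm, concentrated iodide. Its protein can then be captured on silica, where the main loss appears to be failure to elute. Adding about 1% thiol reductant before heating greatly reduces that loss.

This slice is polyacrylamide, a covalent network that will not dissolve that way. There will be no melting and no silica membrane for the protein to stick to. Ordinary in-gel digestion is the correct choice, because peptides can diffuse out of the intact gel.

1. Cut the band into cubes of about 1 mm, wearing gloves to limit keratin contamination. Process a blank piece of gel alongside it.
2. Destain in 50% acetonitrile containing 50 mM ammonium bicarbonate. Shrink the pieces in pure acetonitrile and remove the liquid.
3. Cover them with 10 mM DTT in 50 mM ammonium bicarbonate for 30 minutes at 56 °C. This routine reduction opens disulfides so that the cysteines can be capped.
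4. Cool, replace the liquid with 55 mM iodoacetamide in the same buffer, and leave for 20 minutes in the dark.
5. Wash with buffer, shrink again in acetonitrile, and let the pieces dry.
6. Swell them on ice in buffer containing about 12 ng/µL trypsin. Add enough buffer to cover them and incubate overnight at 37 °C.
7. Collect the liquid, extract the pieces with 50% acetonitrile containing 5% formic acid, and pool the extracts.
8. Dry the peptides, redissolve them in 0.1% formic acid, desalt on C18, and analyze by LC-MS/MS.

Search the spectra against bovine proteins and common contaminants, with carbamidomethyl cysteine as a fixed modification. Accept an identification supported by several unique peptides that are absent from the blank.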